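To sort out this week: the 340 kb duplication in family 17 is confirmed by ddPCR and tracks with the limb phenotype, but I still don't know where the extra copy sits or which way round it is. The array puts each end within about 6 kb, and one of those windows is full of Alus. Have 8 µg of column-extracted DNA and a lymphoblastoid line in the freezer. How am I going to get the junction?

I'll bet on a direct tandem duplication, since most are, and try outward-facing long-range PCR first. I'll put primers in unique sequence just inside the outermost duplicated probes, pointing out, so only a head-to-tail junction amplifies. The product could reach about 12 kb, so I'll use a long-range polymerase, 50 to 100 ng of DNA and roughly 12 minutes' extension, alongside a non-carrier and a similarly sized control amplicon to check that the column DNA is long enough. I'll also thaw the line today.

A carrier-specific band goes for nanopore amplicon sequencing, because Sanger struggles with Alu poly(A) tails. If there's no band but the control works, I'll try same-direction primer pairs for an inverted copy, and narrow the cleaner window by ddPCR. Inverse PCR from that end could then identify an unknown neighbour without starting in the Alus.

If a week of that fails, I'll extract high molecular weight DNA from about five million cells for long-read sequencing at 15 to 30 times coverage, which should also reveal an insertion elsewhere. Short-read genome sequencing could use 1 µg of my existing DNA sooner, but may miss a junction within repeats. If long repeats leave the position ambiguous, I'll use optical mapping.

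Once I have the junction, I'll design a short PCR across it to type the rest of family 17.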